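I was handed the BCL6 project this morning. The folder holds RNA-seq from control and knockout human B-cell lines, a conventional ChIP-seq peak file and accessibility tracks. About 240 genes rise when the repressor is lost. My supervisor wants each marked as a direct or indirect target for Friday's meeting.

A quick join would mislabel any directly repressed gene whose site ChIP failed to capture. For BCL6, I should particularly distrust blanks in inaccessible chromatin.

I'll scan every responsive promoter through the start site and overlay a second good ChIP experiment. Genes with nearby motifs stay on my candidate list even if both tracks are flat. Only those with neither motif nor peak get "likely indirect."

Little is known about whether these overlooked sites regulate anything. On Friday I'll propose editing the leading candidates' motifs and checking for derepression, which needs no fixative or antibody.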